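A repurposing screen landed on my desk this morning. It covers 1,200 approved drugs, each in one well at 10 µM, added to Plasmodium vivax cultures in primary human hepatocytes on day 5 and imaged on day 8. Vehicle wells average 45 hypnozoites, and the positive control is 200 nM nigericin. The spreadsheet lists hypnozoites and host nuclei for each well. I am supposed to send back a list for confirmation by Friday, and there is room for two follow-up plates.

These counts reflect how many parasites were cleared, and clearance apparently needs hepatocytes in good condition. As the dose rises, counts can fall and then recover once the host suffers, so a selective drug may look useless at 10 µM.

That means I need two lists. The first holds nontoxic drugs above about 75% inhibition, calculated as 100 × (vehicle − test)/(vehicle − nigericin). The second holds everything that cost roughly 20% or more of the nuclei. I must not apply a parasite cutoff to that list, or I will throw out exactly the drugs being masked.

With space short, the second list gets tenfold and hundredfold dilutions first. Promising drugs from either list then get twelve duplicate threefold dilutions from 50 µM. I will remeasure nuclei, find the concentration causing 20% loss, and fit without the toxic, rebounding points, though I will still plot them.

I will believe only repeatable inhibition with nuclei intact. The recovery rate is unknown and most toxic drugs will probably be nonselective, so I will keep a tally.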